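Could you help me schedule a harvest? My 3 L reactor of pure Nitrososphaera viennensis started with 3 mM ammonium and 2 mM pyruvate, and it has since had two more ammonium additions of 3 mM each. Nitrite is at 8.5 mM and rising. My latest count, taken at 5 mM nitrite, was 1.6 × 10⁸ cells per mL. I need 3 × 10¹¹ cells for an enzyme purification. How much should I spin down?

Most people would scale that count by nitrite and assume 2.7 × 10⁸ cells per mL. Your culture may hold only about two thirds of that. You tripled the ammonium without adding pyruvate, which is consumed as it clears the cells' peroxide. When too little remains, they can go on producing nitrite without multiplying.

1. Count a sample today. A density near your previous one would indicate that growth has stalled.
2. Bring total pyruvate to at least half of total ammonium. Your 9 mM calls for 4.5 mM, so add 2.5 mM now, without waiting for nitrite to slow.
3. Accompany each further 2 mM of ammonium with 1 mM pyruvate. Little ammonium remains, so regrowth will need a feed.
4. Confirm recovery with fresh counts, and watch for bacteria. The ratio is a practical guide whose lower limit has not been established.
5. If you must harvest today without counting, assume 1.6 × 10⁸ per mL. That requires about 1.9 L before losses, or 2.5 L if you normally recover 75%.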